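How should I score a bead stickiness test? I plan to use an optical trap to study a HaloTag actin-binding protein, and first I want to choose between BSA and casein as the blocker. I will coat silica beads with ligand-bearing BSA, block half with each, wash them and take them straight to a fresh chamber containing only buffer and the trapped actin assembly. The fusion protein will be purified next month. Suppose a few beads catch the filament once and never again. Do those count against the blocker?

Yes, count them all.

A lone event needs more thought when blocked beads have been incubated with an actin-binding fusion protein. Such beads can bind once even without the coupling ligand, as has been seen in passing with a HaloTag ezrin construct on BSA-coated silica. Counting every binder can then overstate how many carry anchored protein. Your beads, however, go from the blocking wash to the chamber without meeting any fusion protein. You are asking whether the blocked surface itself catches actin, and these are exactly the right beads for that question.

1. Prepare both sets from the same coated stock, with matching blocking times and washes.

2. Record a baseline with the filament away from the bead. Use it to fix a force threshold and minimum duration for an event before comparing the sets.

3. Test about 50 to 100 beads per blocker. Keep the buffer, contact geometry and testing time the same, and use several filaments for each set.

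4. Score a bead as sticky if it gives at least one event. Requiring a second would hide some of the background you want to measure.

5. Divide the number of sticky beads by the number tested, and give a binomial confidence interval. If none of N beads binds, the 95% upper bound is about 3/N.

6. Save the event forces, durations and total testing time, so that you know what the surface background looks like.

When you start coupling next month, add beads that lack the ligand but receive the full fusion protein, since that is when adsorbed active protein becomes possible. For the present test, count every binder and choose the blocker with the lower sticky fraction. If you cannot distinguish them and both are acceptably quiet, use whichever is more convenient.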